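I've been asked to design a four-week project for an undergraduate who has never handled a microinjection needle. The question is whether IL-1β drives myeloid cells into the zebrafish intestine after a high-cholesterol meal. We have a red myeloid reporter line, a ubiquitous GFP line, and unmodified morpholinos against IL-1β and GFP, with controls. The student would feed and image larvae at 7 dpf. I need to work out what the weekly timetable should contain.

Most people would begin by teaching egg injection. That would use up much of the month, and the oligo would be waning by day seven. I'll have the student pipette morpholino into the dish instead. In 6 dpf zebrafish this gives partial gut knockdown, and the IL-1β oligo delivered this way blocks myeloid accumulation after a cholesterol meal.

The first exercise will confirm delivery in our hands. GFP siblings go into 20 µM anti-GFP or control oligo at 6 dpf for 48 hours. Both must be untagged, or fluorescein will confuse the green readout. I'll code the dishes so that scoring is blind, and dimmer anti-GFP intestines will tell us that active oligo got in.

For the main experiment, reporter larvae go into 20 µM IL-1β oligo at 6 dpf, and their siblings into matched control. After 24 hours they get a six-hour meal, still in oligo, followed by imaging. The report should describe this as knockdown, since the loss is incomplete.

I'm putting the GFP exercise in week one and feeding runs in weeks two and three.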